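Dear Tomas,

Does finding a label in a cell tell you who made it? Neurobiologists tag new proteins with puromycin to demonstrate synthesis in axons. Yet a brief pulse given only to cell bodies can label distant axons, possibly because tagged protein or puromycin itself travels. Labelling whole neurons can therefore exaggerate local synthesis.

Similarly, in zebrafish larvae whose red fluorescent muscle precursors have been killed, wounded fibres can briefly turn red. They probably absorb protein spilled by the dying cells, but are easily counted as repaired by surviving precursors. In both cases, colour is credited to a source that need not be there.

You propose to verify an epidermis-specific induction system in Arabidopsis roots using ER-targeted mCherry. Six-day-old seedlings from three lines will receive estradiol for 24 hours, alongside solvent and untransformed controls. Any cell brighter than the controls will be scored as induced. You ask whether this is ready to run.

Your epidermis is a concentrated supply of label, like the cell bodies or precursors, and the cortex is placed to receive it, like the axons or fibres. You could reject a perfectly specific system as leaky. Your controls make no induced protein, so they cannot expose this, and no injury is needed, because plasmodesmata already connect the cells.

An ER-targeted construct can also yield free mCherry, which moves into neighbouring layers and forms a reproducible gradient resembling weak induction. Change the scoring before you start. At high magnification, take thin sections through cortical nuclei, setting the exposure for those cells. Count a cell as induced only if it shows an ER network and a ring around a dark nucleus. If it shows only diffuse nuclear and cytoplasmic signal, record it as a probable recipient, although weak expression is not excluded. Settle a doubtful boundary by RNA in situ hybridization.

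Yours ever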